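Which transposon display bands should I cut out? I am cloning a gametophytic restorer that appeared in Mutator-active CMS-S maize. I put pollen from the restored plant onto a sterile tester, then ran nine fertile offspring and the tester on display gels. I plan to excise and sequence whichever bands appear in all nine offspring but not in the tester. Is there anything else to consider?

Cut out the bands found in eight offspring too. Mutations at many loci restore CMS-S pollen, and only restored grains function, so your cross selected for fresh restorers. A fertile plant can really lack your band, however often you rerun it. If 4% do, demanding nine matches loses the gene about 30% of the time. That rate is a guess, so revise it as you genotype. Confirm each absence by PCR, then test that plant for allelism with a carrier. If its restorer is nonallelic, the blank lane is no evidence against the band.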